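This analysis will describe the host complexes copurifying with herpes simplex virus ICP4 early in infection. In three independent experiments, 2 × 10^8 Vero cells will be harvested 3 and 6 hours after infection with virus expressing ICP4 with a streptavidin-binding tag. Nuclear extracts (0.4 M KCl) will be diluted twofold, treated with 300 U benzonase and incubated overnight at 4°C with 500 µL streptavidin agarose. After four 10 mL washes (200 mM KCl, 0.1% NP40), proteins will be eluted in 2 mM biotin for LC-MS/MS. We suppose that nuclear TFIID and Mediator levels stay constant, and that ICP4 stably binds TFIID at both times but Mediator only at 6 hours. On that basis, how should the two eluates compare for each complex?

Picture an ICP4 molecule leaving the nucleus with its partners. It meets 0.4 M KCl, then spends a cold night at about 0.2 M while benzonase trims away nucleic acid that could bridge it to bystanders. Weak contacts may be lost, but the stable binding you suppose should survive. It could meet free Mediator overnight, but to erase the time difference, 3-hour ICP4 would have to acquire in cold, dilute extract an interaction it lacked in the nucleus, which is unlikely.

Meanwhile, some free TFIID or Mediator may settle on the agarose. To mislead you, it must stay through four washes of roughly twenty bed volumes each, then let go when biotin arrives. Biotin displaces the tag but gives a nonspecifically stuck complex little reason to leave. With nuclear levels constant, that small background should also be similar at both times, so it would not create a Mediator increase. An untagged infection would measure it.

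You should therefore see TFIID in both eluates, in similar amounts per ICP4, and Mediator clearly enriched at 6 hours but absent or near background at 3 hours. Compare each relative to recovered ICP4, since more bait at 6 hours could raise the raw TFIID signal.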